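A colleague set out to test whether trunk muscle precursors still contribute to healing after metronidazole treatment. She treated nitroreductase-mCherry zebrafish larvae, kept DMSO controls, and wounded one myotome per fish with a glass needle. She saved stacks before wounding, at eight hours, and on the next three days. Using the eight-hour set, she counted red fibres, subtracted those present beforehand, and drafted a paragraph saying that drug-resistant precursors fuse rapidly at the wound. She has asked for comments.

Subtracting the baseline and calling the remainder fusion is standard, but it removes only old label. In an ablated larva, a wound can also turn existing fibres red temporarily, most likely because they take in mCherry shed by dying cells. Her eight-hour count is exposed to exactly this effect. The DMSO fish cannot control for it because their precursors were not killed, and intact myotomes cannot because their fibres were not injured.

Her later stacks let her test the claim. She should relocate each counted fibre and see whether it fades. Early, transient label restricted to wounds in treated fish should be reported as probable uptake and excluded, along with the baseline fibres. Her repair count should contain only fibres that become stably red from around one to two days, with the timing taken from the DMSO group. Early label that persists is not readily explained by uptake and calls for time-lapse imaging at roughly ten-minute intervals to look for fusion.

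The claim of resistance should wait for counts of intact mononucleate precursors against controls, with debris-carrying phagocytes left out and an independent reporter for comparison.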